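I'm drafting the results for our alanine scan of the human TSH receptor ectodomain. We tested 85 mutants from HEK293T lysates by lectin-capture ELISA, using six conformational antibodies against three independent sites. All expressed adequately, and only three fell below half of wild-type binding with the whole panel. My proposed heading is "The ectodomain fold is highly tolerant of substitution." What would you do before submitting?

Hold that heading until you have repeated the panel by flow cytometry on fixed, permeabilized cells, including the 82 mutants that passed. Extracted, lectin-captured protein can bind well even when its membrane-associated counterpart looks misfolded. How often this happens is uncertain, so check directly.

With antibodies titrated into the linear range, calculate 100 × (mutant − mock)/(wild type − mock), and again flag adequately expressed mutants with all six below 50%. Compare region by region, and claim tolerance only where both formats retain binding. Replicate disagreements and check surface delivery, since neither assay is definitive.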